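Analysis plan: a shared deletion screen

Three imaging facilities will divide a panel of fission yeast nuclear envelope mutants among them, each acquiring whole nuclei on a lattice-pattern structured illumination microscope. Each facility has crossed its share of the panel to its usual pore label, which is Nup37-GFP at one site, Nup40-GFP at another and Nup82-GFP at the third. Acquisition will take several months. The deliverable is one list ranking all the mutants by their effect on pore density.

Screens are usually ranked against one pooled reference, but here that could sort mutants by their label. Different nucleoporin tags return systematically different counts, and neither intensity nor position within the pore predicts the gap. Counts also move between sessions. The controls in steps 1, 2 and 5 therefore matter more than any software setting.

1. Each site will establish a wild-type baseline for its label from independent cultures. Marker dependence has been characterized in only one species and pipeline, so one site will also image all three wild types together to gauge it on this equipment.
2. Every session will include wild type with the mutants' nucleoporin and fluorophore. Comparisons will be restricted to one cell cycle stage.
3. Software will repeatedly pick the brightest remaining voxel and blank a surrounding spheroid, initially 320 nm across and 625 nm deep, stopping at 25% of that nucleus's peak. Parameters will be frozen after visual review.
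4. Counts will be divided by convex hull area. Up to 10% of points may be removed as strays when that raises the share on the hull. Lobed mutants will be listed separately because hulls distort their surfaces.
5. Each nucleus will be scored as its density divided by the mean density of its session's same-label wild type. Mutants will be ranked by these scores across replicates.
6. Each site will process simulated nuclei of known pore number with its own blur and noise, and divide counts by the recovered fraction. This addresses merging, although it understates losses from clusters. It does not make labels interchangeable, so absolute values will always name the tag.
7. Hits will be checked against total nuclear fluorescence in unreconstructed images, after background subtraction and division by area. An unchanged value despite fewer spots will flag possible clustering.
8. Leading hits and their controls will be retagged with a second nucleoporin. Confirmation will rest on agreement between scores.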